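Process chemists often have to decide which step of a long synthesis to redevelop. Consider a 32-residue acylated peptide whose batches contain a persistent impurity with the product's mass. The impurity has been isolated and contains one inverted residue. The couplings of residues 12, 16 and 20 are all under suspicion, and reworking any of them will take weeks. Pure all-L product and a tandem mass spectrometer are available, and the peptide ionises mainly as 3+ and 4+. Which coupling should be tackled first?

Choosing the coupling requires locating the inversion, and success depends heavily on which ion is fragmented. The 3+ precursor appeals because its protons are less mobile, but it may yield full sequence coverage without betraying the site. For a peptide of this kind, begin with 4+, checking it against a known central epimer if one exists.

Record about twenty higher-energy collisional dissociation spectra each of impurity and product at 20% normalised collision energy. Assign b and y ions within 10 ppm, keeping charge states apart, and express each as a fraction of their summed intensity. For each doubly charged y ion, calculate impurity minus product and apply a t-test.

The largest significant rise marks cleavage one or two bonds to the C-terminal side of the inversion. A rise at y(n) therefore implicates residue 32 − n or 31 − n, within about three residues. Coupling 12 would be indicated by y20 or y19, coupling 16 by y16 or y15, and coupling 20 by y12 or y11.

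Repeat product runs should show no such rise. Because this behaviour has had little validation, synthesise the implicated epimer before changing the process. A featureless comparison exonerates no coupling.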